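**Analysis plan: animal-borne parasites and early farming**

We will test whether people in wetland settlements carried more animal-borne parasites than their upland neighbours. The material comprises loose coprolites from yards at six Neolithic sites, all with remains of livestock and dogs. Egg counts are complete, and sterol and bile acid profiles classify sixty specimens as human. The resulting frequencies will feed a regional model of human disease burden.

Before modelling, we will shotgun sequence interior material from all sixty specimens, regardless of appearance. Human-type lipids can coexist with abundant dog DNA, so canine droppings could create a false regional difference. We will count deduplicated dog (D) and human (H) reads, verify ancient damage and calculate D/(D+H). Because no threshold is validated, blanks, sediment and securely attributed coprolites will guide interpretation. The model will use only specimens that both lipids and DNA support as human. Those dominated by dog DNA will be reported as possibly canine, and those without usable DNA as unconfirmed.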